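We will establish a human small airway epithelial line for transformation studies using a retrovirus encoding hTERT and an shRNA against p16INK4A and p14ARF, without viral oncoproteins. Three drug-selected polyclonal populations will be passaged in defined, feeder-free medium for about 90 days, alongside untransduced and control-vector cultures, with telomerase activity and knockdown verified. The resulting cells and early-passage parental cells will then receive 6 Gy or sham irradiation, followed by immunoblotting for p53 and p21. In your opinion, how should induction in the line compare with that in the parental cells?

My first question is whether losing p14ARF would blunt the response, since ARF restrains MDM2. But ARF mainly relays oncogenic stress. After 6 Gy, the many double-strand breaks activate ATM and CHK2, which stabilize p53 by disrupting its control by MDM2. ARF would have to carry much of that acute signal for knockdown to matter, and it normally carries little. Meanwhile, p16 acts on CDK4/6 and RB, hTERT maintains telomeres, and there is no viral oncoprotein to disable p53.

I also wonder whether 90 days of passaging could select p53-defective cells. They would need to occupy much of a population to flatten its immunoblot signal. With the main growth barriers already relieved, I think that is unlikely, especially in all three populations. High basal p53 with no p21 induction in one culture would prompt me to sequence TP53.

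I therefore expect the line to induce p53 and p21 about as well as the parental cells. Relative to sham, p53 should rise within roughly one to four hours and p21 within roughly four to eight. Basal levels and exact fold changes may differ somewhat, but the response should be intact.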